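# Conventional OCT can show a false lamina cribrosa disinsertion that vanishes on polarization-independent imaging

When grading focal lamina cribrosa defects in glaucoma, it is natural to accept a peripheral gap as disinsertion once noise and vessel shadows are excluded. However, conventional optical coherence tomography (OCT) can produce a nearly vertical dark band beside the lamina that mimics disinsertion. The band survives frame averaging and can appear on multiple B-scans and en face, so those checks cannot exclude it.

The band arises because polarization-dependent detection misses light that does return from the tissue. Birefringent scleral collagen is the likely source of the polarization change, but this isn't proven, and other birefringent tissue in the beam path could be responsible. Polarization-independent imaging removes the band either way.

The artifact occurs on 1 µm swept-source instruments, including the Topcon DRI-OCT Triton. It is uncommon, and most apparent defects persist on polarization-independent imaging, so conventional OCT remains useful for finding candidates. It can occur in glaucoma with high myopia, but myopia isn't an established risk factor. Don't assume that laminar holes, spectral-domain OCT, other wavelengths, other models or eyes without glaucoma are exempt.

Image suspected disinsertions with polarization-diversity OCT, which records two orthogonal channels. A dense volume of 512 × 256 A-scans over 6 × 6 mm works. With the two channels' reference beam powers balanced, reconstruct two images from the complex signals E1 and E2. The polarization-dependent image, proportional to |E1 + E2|², mimics conventional OCT. The polarization-independent image, proportional to |E1|² + |E2|², removes the false band. Converting a polarization-dependent image to attenuation coefficients does not remove it.

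Locate the original gap in the polarization-dependent image first, so that you don't mistake a mismatched slice for a vanished gap. Then inspect the same location in the polarization-independent image, on B-scans and en face. A gap that fills in is an artifact, while one that persists without a vessel shadow to explain it is a probable structural defect.

If you have only conventional OCT, name the device and write: "Suspected laminar disinsertion; birefringence artifact not excluded." Agreement with a second instrument does not settle the question if its images are also polarization-dependent, because the false band can appear on both.

Accept a peripheral gap as disinsertion only if it survives polarization-independent imaging, and report any gap you cannot test as suspected.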